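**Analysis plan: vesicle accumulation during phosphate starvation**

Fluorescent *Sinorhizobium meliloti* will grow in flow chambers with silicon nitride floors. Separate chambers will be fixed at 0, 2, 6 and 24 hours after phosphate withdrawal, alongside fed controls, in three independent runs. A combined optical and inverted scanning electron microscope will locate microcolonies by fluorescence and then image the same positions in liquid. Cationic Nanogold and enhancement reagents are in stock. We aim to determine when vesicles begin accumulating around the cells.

The customary preparation ends with enhanced Nanogold, which delineates bacteria but gives released vesicles too little contrast. A real rise could then appear late or be missed entirely. All counts will therefore come from chambers given a subsequent heavy-metal membrane stain.

Fluorescence positions will be recorded first. After gold enhancement, chambers will be rinsed with pH 7.4 buffer (0.15 M cacodylate, 2 mM calcium chloride). Under fume extraction, with water washes after each reagent, they will receive buffered 2% osmium tetroxide/1.5% potassium ferricyanide for 20 minutes, filtered 1% thiocarbohydrazide for 20 minutes, aqueous 2% osmium tetroxide for 30 minutes, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for 2 minutes.

Performance in this species and chamber is unestablished. Low counts will be accepted only if purified vesicles stained in parallel are visible. Cell-free chambers will reveal stain deposits, and negative-stain TEM will be used to confirm budding.

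At each time, starved and fed chambers will be compared by vesicles per cell and per 100 µm². These values will describe vesicles retained within about 2–3 µm of the floor.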